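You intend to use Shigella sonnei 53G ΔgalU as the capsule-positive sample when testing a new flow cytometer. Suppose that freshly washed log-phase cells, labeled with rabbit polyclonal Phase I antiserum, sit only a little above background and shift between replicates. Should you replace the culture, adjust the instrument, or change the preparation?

Change the preparation. This deep-rough strain labels feebly and unevenly when alive, so such a reading does not mean its capsule is gone. Fixed beforehand, it gives a strong, specific signal, while fixing already stained cells brings no recovery.

Collect a new sample at OD600 0.5. Before any washing, dilute it to 2 × 10^7 CFU/mL in 0.5% formalin in PBS and keep it agitated overnight at room temperature. Then wash, apply the antiserum at 1:5000 for one hour at 4°C, and continue with your secondary antibody.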